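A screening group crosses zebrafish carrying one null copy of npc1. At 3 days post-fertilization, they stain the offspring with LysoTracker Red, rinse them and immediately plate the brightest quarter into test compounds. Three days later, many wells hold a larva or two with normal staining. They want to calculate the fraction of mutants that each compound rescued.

Start with how a larva reaches a well. The cross gives three siblings per mutant. If a mutant is picked with probability m and a sibling with probability s, then

purity = m / (m + 3s).

All larvae take up dye, and freshly stained mutants are only slightly brighter, so s is substantial. Even if mutants are three times as likely to be picked, purity is one half. Siblings later stain normally, so

apparent rescue = (1 − purity) + purity × true rescue.

An inert compound would then seem to cure half the fish. The existing plates therefore need genotyping before rescue can be calculated.

The remedy is to drive s toward zero. Siblings lose dye from their olfactory placodes, while mutants retain it for hours. After staining and rinsing, leave the next clutch in dye-free egg water for two hours, dark at 28.5°C. Once wild types stained alongside have faded, plate only larvae whose placodes remain bright. Purity should approach one, bringing apparent rescue close to true rescue. Support for this interval is limited, so genotype a pilot sort and every apparent rescue.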